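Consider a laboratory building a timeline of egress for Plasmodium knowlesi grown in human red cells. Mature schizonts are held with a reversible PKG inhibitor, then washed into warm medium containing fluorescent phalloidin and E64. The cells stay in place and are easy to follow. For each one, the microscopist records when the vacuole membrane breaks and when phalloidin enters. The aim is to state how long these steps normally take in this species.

The E64 in the imaging medium is the detail that matters. It is included to stop host cell rupture, but the steps it permits can also run late. In P. falciparum, vacuole rupture and poration can take roughly twice as long from washout and become much more scattered. The timeline should therefore be built without it.

Wash the schizonts into E64-free medium with phalloidin at 37°C, taking washout as time zero. Begin filming at a fixed time within about 4.5 minutes, run a pilot to about 30 minutes, and adjust the window to the distribution obtained. Poration may precede bursting by only seconds, so use rapid frames, or give host rupture time as its upper bound. Retain cells that burst before filming as events at or before the first frame, and report the fraction that never bursts.

Findings vary between laboratories and may not carry over to P. knowlesi. Check by running a separate E64 chamber, which also shows whether poration occurs at all. Halving the existing times is not a valid correction.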